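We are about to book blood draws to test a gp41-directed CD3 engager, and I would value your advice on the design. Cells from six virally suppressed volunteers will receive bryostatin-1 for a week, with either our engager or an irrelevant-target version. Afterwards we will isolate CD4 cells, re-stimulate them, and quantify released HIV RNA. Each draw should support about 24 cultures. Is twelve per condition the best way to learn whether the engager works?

I would use six cultures in each of four conditions: vehicle (V), bryostatin alone (A), bryostatin plus control (C), and bryostatin plus engager (T). In some people, PKC agonist pretreatment itself reduces the RNA released later, which may conceal a working engager. Extra replicates of C and T cannot identify those people.

Keep antiretrovirals present and engager concentrations matched. On day seven, re-stimulate equal viable CD4 counts from all four conditions for three days.

Read A/V first for every volunteer, flagging decreases beyond replicate variation by a prespecified rule. Verify that C resembles A and leaves measurable room for a decline. Then report 100 × (1 − T/C), using medians and a rank test. Where a flagged volunteer shows no benefit, killing ability remains unresolved. Show pooled and grouped results without excluding anyone.

Book more volunteers too, allowing for perhaps half to be flagged. That figure rests on little evidence and may not hold for bryostatin, so revise it as your A/V values arrive.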